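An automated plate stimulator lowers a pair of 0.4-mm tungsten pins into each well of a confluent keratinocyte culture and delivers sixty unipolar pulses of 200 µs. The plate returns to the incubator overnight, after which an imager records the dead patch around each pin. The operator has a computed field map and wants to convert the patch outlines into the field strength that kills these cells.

Most people would first overlay the outlines on the map. However, lethal trains of pulses around 100 µs or longer can coat a thin cathode with gas, unpredictably altering the field at both pins. Overnight detachment and regrowth can also shrink the patch, inflating the threshold. Fit a wider cathode, recompute the map, and repeat, staining with propidium at 2–4 hours. Multiply the applied voltage by the field per volt at the thin anode's lesion border. Findings differ among laboratories, so watch for gas and compare staining times in your own wells.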